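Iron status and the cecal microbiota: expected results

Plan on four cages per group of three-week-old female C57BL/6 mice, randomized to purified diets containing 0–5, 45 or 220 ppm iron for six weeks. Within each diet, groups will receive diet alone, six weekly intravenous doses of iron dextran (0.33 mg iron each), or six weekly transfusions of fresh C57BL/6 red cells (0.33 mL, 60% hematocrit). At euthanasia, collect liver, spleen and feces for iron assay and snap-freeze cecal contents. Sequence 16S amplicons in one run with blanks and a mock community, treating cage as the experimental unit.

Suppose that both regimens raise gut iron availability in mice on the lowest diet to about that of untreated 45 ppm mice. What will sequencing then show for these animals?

Besides delivering iron, iron dextran supplies a carbohydrate that some gut bacteria can ferment. However, only milligram amounts are given weekly, intravenously, and macrophages take up most of it. Any reaching the cecum would be negligible beside dietary carbohydrate.

Either treatment could also alter the microbiota through liver injury or inflammation. The dextran regimen totals about 2 mg of iron, roughly 15–35 mg/kg per dose, well below the amounts usually used to produce injurious overload, and these deficient, growing mice will use much of it. Fresh syngeneic red cells should provoke little immune response or abrupt clearance. Their volume is large for a weanling and calls for slow injection, but that load, any residual anticoagulant and restraint stress are transient. These effects would have to persist and rival six weeks of iron deprivation to change the outcome, which is unlikely.

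Sequencing should therefore show both treated low-iron groups shifting away from untreated low-iron mice and towards the untreated 45 ppm community, with iron-responsive taxa moving in the same direction under both regimens. Diversity lost through deficiency should at least partly recover. Overlap need not be complete, because host-derived iron differs in chemical form from dietary iron and taxa lost early may not return.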